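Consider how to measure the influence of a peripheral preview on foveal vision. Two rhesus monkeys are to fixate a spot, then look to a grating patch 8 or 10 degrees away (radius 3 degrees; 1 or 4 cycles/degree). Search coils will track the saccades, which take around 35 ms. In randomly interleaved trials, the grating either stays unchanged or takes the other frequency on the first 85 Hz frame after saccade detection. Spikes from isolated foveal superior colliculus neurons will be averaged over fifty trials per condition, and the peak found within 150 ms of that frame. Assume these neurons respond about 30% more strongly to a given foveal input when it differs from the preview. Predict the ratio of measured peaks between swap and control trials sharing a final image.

I need the two trial types to deliver the same foveal input after landing, so I'll ask what the swap does besides making the preview wrong. Could it alter the saccade? Visual signals need roughly 40–50 ms just to reach the colliculus, and the whole movement lasts 35 ms, with only part of that left after the swap. It is too late to change speed or endpoint. It could affect later drift or corrective movements, but drift covers only a few minutes of arc over the relevant interval, against grating periods of 15 or 60 minutes and a patch six degrees wide. A reactive movement also needs its own latency plus another visual delay to change the input response, putting its effect mostly after the initial peak.

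Next I consider the detection and display, which add delay. Search coils contribute very little. If detection takes roughly 10–15 ms and the next frame comes within 11.8 ms, the new grating should normally be there before landing. The old one would have to linger on a nearly stationary fovea on many trials to give a substantial extra response, which this timing makes unlikely. Frame jitter will blunt the averaged peaks slightly, but similarly in both conditions.

Finally, the swap is itself a visual transient, and the fovea may already be crossing the patch's edge. But the eye is moving at hundreds of degrees per second, sweeping even the coarse grating past at hundreds of cycles per second while sensitivity is suppressed. With mean luminance unchanged, I expect that event to add little to the large landing response.

I therefore predict a swap-to-control peak ratio of about 1.3 for either final grating. The 150 ms window comfortably covers the remaining flight and the visual burst, so the assumed enhancement should come through largely intact.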